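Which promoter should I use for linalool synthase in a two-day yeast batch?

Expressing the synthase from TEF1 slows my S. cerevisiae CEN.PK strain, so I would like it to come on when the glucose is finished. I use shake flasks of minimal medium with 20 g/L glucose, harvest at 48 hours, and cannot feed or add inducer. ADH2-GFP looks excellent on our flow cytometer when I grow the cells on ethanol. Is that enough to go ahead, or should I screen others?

Screen others, with SSA1 as your leading candidate. Brightness in ethanol-grown cells does not predict brightness after the diauxic shift, when cells exhaust glucose and start on the ethanol they made. In a minimal-medium batch, be prepared for ADH2 to give roughly thirtyfold less. The reason is unsettled, but reduced protein synthesis after glucose exhaustion may penalise a promoter that starts late.

1. Shortlist by harvest time. SSA1 and HXT7 both start climbing at around eight hours, with HXT7 peaking near 24 hours and SSA1 near 48. Keep ADH2 only for comparison.

2. Put each ahead of GFP with the same terminator, ideally integrated at the same locus to hold copy number constant. Add a TEF1 benchmark and a GFP-free strain.

3. Grow them in your actual production medium, buffered with, for example, 100 mM MES. This is the essential step. Sample early, about every four hours around the shift, and on to harvest. Locate the shift by assaying glucose and ethanol, because it moves with strain and inoculum.

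4. Immediately run 5,000 to 10,000 cells per sample. Correct for size and complexity with N = FL / sqrt(FSC × SSC), using mean fluorescence, forward scatter and side scatter. Report percent above autofluorescence as 100 × (N / Nref − 1), taking Nref from the parallel GFP-free culture.

5. Look for low early expression together with high absolute expression during production. SSA1 responds to stress, so check for leakage in the linalool producer itself. Stable GFP accumulates, so a late peak does not prove that transcription continues.

6. Put the synthase behind the best two and compare both growth and titre. A strain may grow well simply because it makes almost nothing.

The support for SSA1 is limited to a little reporter data, so let your titres decide. In rich medium or with an ethanol feed, ADH2 can work well and the order may change.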